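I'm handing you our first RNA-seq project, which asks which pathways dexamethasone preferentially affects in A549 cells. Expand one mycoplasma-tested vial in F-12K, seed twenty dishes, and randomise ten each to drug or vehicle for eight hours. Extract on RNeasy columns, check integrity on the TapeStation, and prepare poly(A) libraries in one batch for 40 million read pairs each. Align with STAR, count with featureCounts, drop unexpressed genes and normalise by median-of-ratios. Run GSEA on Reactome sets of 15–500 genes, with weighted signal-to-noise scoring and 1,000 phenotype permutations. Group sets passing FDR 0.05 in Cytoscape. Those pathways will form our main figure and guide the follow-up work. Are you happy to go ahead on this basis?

A549 cells have a functional glucocorticoid receptor, so eight hours of dexamethasone should produce a broad response. Steroids in any serum could narrow the contrast, but they would be shared by both arms and are unlikely to mask it. Ten dishes per arm provide ample distinct permutations, and shuffling dish labels preserves correlations between genes. Overlapping Reactome sets could exaggerate the number of findings, but your Cytoscape grouping addresses that.

The harder issue is what puts a gene near the top of the ranking. Signal-to-noise divides the difference between groups by their standard deviations. Dishes from one vial should be very similar, so counting noise will be a substantial part of the variation for many genes. Longer or more abundant transcripts collect more reads and have less relative noise, so they can score higher for the same fold change. Median-of-ratios normalisation adjusts between samples and leaves this difference in precision intact. Converting to TPM would not remove it either.

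Pathways differ systematically in transcript length, with adhesion and extracellular matrix sets, for example, rich in long genes. Such sets could appear preferentially affected simply because their responses are measured more precisely. Phenotype permutation does not protect you, because shuffling labels removes the treatment effect and, with it, the advantage those genes had. Your sequencing depth and the standard deviation floor in standard GSEA should soften the bias among well-counted genes, but dropping only unexpressed genes leaves many in the vulnerable range.

I would go ahead with the bench work unchanged and add one analysis precaution. Compare each passing pathway's enrichment score with scores from random gene sets matched for transcript length and mean count, and base the main figure and follow-up on those that still stand out. I am fairly confident that the bias can operate here, though unsure how many pathways it would change, and borderline hits are most at risk.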